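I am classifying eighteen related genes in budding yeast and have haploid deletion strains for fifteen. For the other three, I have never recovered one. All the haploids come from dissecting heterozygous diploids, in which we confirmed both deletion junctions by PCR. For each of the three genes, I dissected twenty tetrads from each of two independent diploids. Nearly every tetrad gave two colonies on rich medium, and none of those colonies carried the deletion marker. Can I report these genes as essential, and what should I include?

Yes, you can. A missing mutant is ambiguous when the deletion may never have been made, because a construct or locus problem can defeat every attempt. Your deletions were already present and verified in the diploids. Meiosis delivered each one to half the spores, and those spores failed to form colonies while their wild-type sisters grew on the same plate. The standard reading of your tetrads applies.

1. Tabulate viable spores per tetrad for each diploid, showing the pattern of two live and two dead spores and the absence of the marker among survivors.
2. Include the junction PCRs and a photograph of a dissection plate. Point out that independent diploids agree, which argues against an unrelated lethal mutation.
3. Examine the positions without colonies under the microscope, and note whether the spores germinated and divided before stopping. This helps distinguish a germination defect from a requirement for continued growth.
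4. Report all three genes as essential for colony formation, giving the strain background, medium and temperature.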